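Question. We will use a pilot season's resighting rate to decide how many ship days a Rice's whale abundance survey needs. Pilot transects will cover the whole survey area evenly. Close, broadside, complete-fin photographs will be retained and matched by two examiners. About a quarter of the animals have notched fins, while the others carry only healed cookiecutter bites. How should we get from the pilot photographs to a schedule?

Model answer. Patchy geographical coverage is the usual concern, but the even transects address it. Less obvious is the all-or-nothing test placed ahead of identification. If valid cases of one type routinely fail such a test, that type is depleted before analysis begins. In mouse aorta, rejecting every cell with a trace of a muscle marker can eliminate all the vessel-lining cells being sought, although why they carry the trace is unknown.

The vulnerable class here is the plain-finned majority, whose photographs must meet a standard meant for outlines. Missed resightings would create duplicate identities, suggest a larger population that is harder to recapture, and could lead us to book too many days. No measured correction factor exists.

The pilot must allow for the fact that healed bites, being depressions, can stand out better obliquely, probably owing to shadow. Retain readable frames regardless of angle or distance. For body marks, sum focus (1, 4 or 9) and contrast (1, 3 or 9), with totals up to 7 counting as good or excellent. Score angle and fin visibility separately for fins. Resolve identities using the full collection, then calculate ship days from a subset chosen by consistent quality criteria, independent of how well marked each whale is.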